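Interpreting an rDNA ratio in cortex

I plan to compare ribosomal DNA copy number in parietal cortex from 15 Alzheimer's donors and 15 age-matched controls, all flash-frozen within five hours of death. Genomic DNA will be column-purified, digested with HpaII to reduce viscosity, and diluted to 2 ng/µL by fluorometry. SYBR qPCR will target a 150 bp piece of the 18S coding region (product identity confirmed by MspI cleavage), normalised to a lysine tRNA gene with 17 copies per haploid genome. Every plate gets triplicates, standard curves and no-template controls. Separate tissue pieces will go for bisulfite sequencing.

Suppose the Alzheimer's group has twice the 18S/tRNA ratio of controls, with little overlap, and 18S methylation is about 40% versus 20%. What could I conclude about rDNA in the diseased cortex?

Your qPCR counts templates that remain intact between the primers, so the digestion step matters. MspI cleaves your product, which means the amplicon contains a CCGG site. HpaII recognises that same site and cuts it unless the internal CpG is methylated. Your viscosity digest therefore destroys unmethylated 18S templates and leaves methylated ones to be counted.

Consider what you would see with identical copy numbers in both groups. If methylation at that site resembles your bisulfite figures, about 40% of copies would survive in Alzheimer's cortex and 20% in controls. Provided the tRNA reference is uncut or equally affected in both groups, that gives a twofold ratio, the whole of your observed effect. Standard curves and no-template controls would look normal, and fluorometry would still count the cut DNA.

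You might also wonder whether methylation or disease-related DNA damage changes amplification efficiency directly. That is unlikely to approach twofold with a 150 bp target from promptly frozen, purified material, particularly as unmethylated PCR products become the main template within a few cycles.

You can conclude from the independent bisulfite data that 18S rDNA is more methylated in the diseased tissue, but you have no evidence of extra copies. The likeliest reading is similar copy number, with the qPCR reporting the methylation difference a second time. Repeat it on undigested or lightly sheared DNA, or use a methylation-insensitive enzyme that cuts outside both amplicons, and check the tRNA amplicon for CCGG too. I would expect the group difference to largely disappear.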